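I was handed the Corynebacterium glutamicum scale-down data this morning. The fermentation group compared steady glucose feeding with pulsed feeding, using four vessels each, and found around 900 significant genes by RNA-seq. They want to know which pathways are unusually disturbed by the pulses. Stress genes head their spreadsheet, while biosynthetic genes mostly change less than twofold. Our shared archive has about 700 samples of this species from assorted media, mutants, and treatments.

What catches my eye is that the leaders are genes that move under almost any treatment. A twofold shift in a normally steady enzyme could be more exceptional, yet fold-change enrichment would bury it. I need each gene's general variability, its transcriptional plasticity (TP).

I'll filter and normalize the archive, then fit each gene's standard deviation of log2(RPKM + 1) against its mean by LOESS (span 0.7, degree 1). Adding the average fitted value to each residual gives TP.

If absolute log2 fold change (|LFC|) rises with TP among significant genes, I'll fit log10|LFC| on log10(TP), handling up and down separately (LOESS, span 0.5, degree 1). My enrichment ranking becomes sign(LFC) × (10^e + 10^m), using residual e and that direction's mean fitted value m. Its magnitude should no longer track TP.

The group will get the LFC and Wald rankings too, since I can't claim this beats Wald. Any stress pathway that drops out may still be responding, just no more than its plasticity predicts. New hits will need independent confirmation.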